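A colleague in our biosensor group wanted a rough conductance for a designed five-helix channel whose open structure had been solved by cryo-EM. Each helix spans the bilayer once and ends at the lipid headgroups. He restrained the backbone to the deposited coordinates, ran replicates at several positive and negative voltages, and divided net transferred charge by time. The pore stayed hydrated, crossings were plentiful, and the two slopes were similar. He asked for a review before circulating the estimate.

Circulate the estimate as calculated, with both slopes and their uncertainties. Restraining a deposited structure can suppress inward current when ions must first pass through cramped side openings in an extracellular domain. In that case, one relaxes the protein for about a microsecond without restraints or voltage, then restrains it to snapshots that remain open. These helices end at the headgroups, so ions enter straight from solution and there is no outer passage to constrict. The usual restrained calculation is appropriate for this structure.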